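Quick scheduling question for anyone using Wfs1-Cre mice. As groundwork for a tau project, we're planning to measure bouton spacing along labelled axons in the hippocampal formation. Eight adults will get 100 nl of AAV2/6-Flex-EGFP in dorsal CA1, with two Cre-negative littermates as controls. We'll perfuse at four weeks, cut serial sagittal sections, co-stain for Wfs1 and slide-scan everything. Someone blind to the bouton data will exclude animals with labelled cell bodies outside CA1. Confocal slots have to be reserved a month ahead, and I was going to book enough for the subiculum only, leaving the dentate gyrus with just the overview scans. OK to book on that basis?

Dorsal CA1 pyramidal cells project heavily to the subiculum, and Wfs1-Cre should label a large share of the superficial ones near the injection. The dentate gyrus is not a recognised major target of these cells, so the subiculum is where measurable axons should be.

If the subiculum fills with labelled axons, could they belong to something else? Wfs1 is also expressed in entorhinal layer II cells that project to CA1, and AAV6 can travel retrogradely, so an entorhinal contribution is possible. Virus could also spread beyond the injection site. Both routes would leave fluorescent cell bodies outside CA1, however, and you are scanning all the serial sections and excluding such animals blind. Cre-independent expression would show in the negative littermates, while the Wfs1 stain checks the identity of the labelled cells. The plausible alternative sources are already covered.

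If the dentate looks empty, the overview scans might have missed a few faint fibres. That would matter if you wanted to prove the absence of a projection, but such scattered fibres would hardly support a useful estimate of bouton spacing. Failed labelling would be evident in CA1 and the subiculum of the same sections, and four weeks is ordinarily enough for EGFP to fill these short axons. Conversely, substantial dentate labelling would be visible on the scans and would most likely come from entorhinal or local cells, in animals you would exclude anyway. Neither outcome is likely to create a need for dentate confocal time. Even a real surprise would cost only a month's wait with fixed sections in hand, whereas extra slots reserved now would probably go unused.

Yes, book for the subiculum only and leave the dentate gyrus to the overview scans.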